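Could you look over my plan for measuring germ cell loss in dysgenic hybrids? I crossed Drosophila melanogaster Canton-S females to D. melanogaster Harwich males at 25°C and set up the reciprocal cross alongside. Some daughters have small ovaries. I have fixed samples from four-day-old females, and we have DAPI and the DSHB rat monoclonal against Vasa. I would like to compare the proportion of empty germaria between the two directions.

Your monoclonal is a suitable marker for this comparison. It gives falsely empty germaria in hybrids between melanogaster and simulans, where early germ cells can contain detectable Vasa only from the simulans allele, whose product it does not recognize. Canton-S and Harwich are both melanogaster, so it detects the protein from either parent. You can use the standard procedure.

1. Stain both sets of daughters together with anti-Vasa and DAPI, treating the reciprocal daughters as your nondysgenic control.
2. Code the slides, and collect stacks through the full depth of each germarium with consistent settings.
3. Call a germarium empty when it contains no Vasa-positive cells.
4. For each female, divide empty germaria by all germaria scored. Compare the crosses with females as the replicates.

Include the small ovaries, because choosing only well-developed ones would understate the loss. Record separately any that are too rudimentary to contain recognizable germaria. Provided the controls stain well, you can read an absence of Vasa-positive cells as germ cell loss.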